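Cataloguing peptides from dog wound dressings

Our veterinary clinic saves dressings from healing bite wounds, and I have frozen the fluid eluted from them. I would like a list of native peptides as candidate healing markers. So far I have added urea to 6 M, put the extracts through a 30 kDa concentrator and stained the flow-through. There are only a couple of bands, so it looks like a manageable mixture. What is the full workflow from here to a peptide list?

Best answer: Start again from the frozen extracts, because that simplicity may come from your buffer. Peptides pass into the filtrate poorly when urea is the only extractant. Including RapiGest, an acid-labile surfactant, or trifluoroacetic acid (TFA) beforehand gives more bands and more identifications. They probably loosen binding to large proteins or the membrane, though that explanation is unproven.

1. Adjust one extract to 280 µg of protein per 100 µL, since dressings vary widely, and dispense three 100 µL portions.
2. Give each 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4. Make one mixture 0.05% in RapiGest and another 0.1% in TFA, leaving the third as your control. This is the step that matters most.
3. Leave them at room temperature for 30 minutes.
4. Rinse 30 kDa regenerated cellulose filters with buffer, load, and spin for 30 minutes at 10,000 g. Directly collected fluid takes 14,000 g.
5. Wash each filter with 100 µL of its extraction buffer and combine the two filtrates.
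6. Run about 22 µL on a 10–20% Tricine gel next to 1 µL of unfiltered sample, and silver-stain. If the additive lanes are busier, your first extraction was limiting.
7. Add 5 µL of 10% formic acid to 80 µL of filtrate, desalt on StageTips and run LC-MS/MS undigested.
8. Search with nonspecific cleavage, allowing methionine oxidation and deamidation, at a 1% false discovery rate.
9. Prepare the remaining samples in whichever buffer gives most unique peptides. Protein counts can look alike despite real differences.
10. Split a preparation across two filters to check repeatability. Matching gels can accompany quite different lists, so repeat preparations and injections before declaring any peptide absent.

Support for these conditions is thin, covers roughly 700–6,400 Da, and does not establish absolute recovery. Your three-buffer comparison is how you find out whether they suit canine material.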